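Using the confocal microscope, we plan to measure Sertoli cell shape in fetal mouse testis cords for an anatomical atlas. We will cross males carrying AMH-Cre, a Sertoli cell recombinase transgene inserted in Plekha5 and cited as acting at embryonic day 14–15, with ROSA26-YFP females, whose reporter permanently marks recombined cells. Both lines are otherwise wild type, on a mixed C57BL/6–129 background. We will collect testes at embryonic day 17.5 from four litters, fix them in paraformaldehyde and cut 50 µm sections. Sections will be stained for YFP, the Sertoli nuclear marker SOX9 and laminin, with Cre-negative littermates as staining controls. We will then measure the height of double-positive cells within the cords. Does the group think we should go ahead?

By embryonic day 17.5, Cre will have had roughly two and a half to three and a half days to act. Excision and accumulation of detectable YFP should take about a day, so even a somewhat late start leaves us a margin, and antibody staining will boost the modest ROSA26 signal. Sertoli cells are still dividing, but their daughters inherit the recombined reporter. Any that escape labelling would reduce our numbers without changing the heights of the others.

The insertion in Plekha5 could disrupt that gene or allow expression in unintended cells. However, the reporter mothers contribute a normal copy, so every embryo we measure has one intact allele, and we have no particular reason to expect altered cord anatomy. Stray recombination would matter if YFP alone defined our cells. Here a cell must also have a SOX9-positive nucleus and lie within a laminin-bounded cord, which excludes germ cells and interstitial cells.

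Geometry looks manageable too. Fetal cords are roughly 50 µm across, so cells reaching inward from the basement membrane should be a few tens of micrometres tall at most. A 50 µm section will cut some but contain many whole, and confocal resolution of about half a micrometre laterally and one or two axially is small beside that height. Labelled neighbours will touch, making fine processes hard to assign, but height is a coarser measurement, helped by the nuclei, the laminin baseline and the unlabelled germ cells that outline the cytoplasm.

Four litters of about seven should give us 28 embryos. Half will be male and, with hemizygous fathers, half of those will carry Cre, leaving about seven useful animals and a similar number of controls. With dozens of cells per animal, and supposing a ten percent spread between animals, the mean would have a standard error near four percent, which is adequate for an atlas.

Yes, we should go ahead as planned, with good confidence that this design will deliver the measurements.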